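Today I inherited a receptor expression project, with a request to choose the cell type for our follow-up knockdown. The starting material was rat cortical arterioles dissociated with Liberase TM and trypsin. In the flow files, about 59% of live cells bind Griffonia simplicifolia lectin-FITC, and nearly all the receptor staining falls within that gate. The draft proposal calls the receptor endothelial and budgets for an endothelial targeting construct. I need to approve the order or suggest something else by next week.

The order depends entirely on what those lectin-positive cells are. The endothelial label makes sense for mouse brain, but in rat arterioles treated with these enzymes the lectin can stain smooth muscle and leave CD31-positive cells dark. A gate holding nearly three fifths of the digest is probably muscle, so we could be about to target the wrong layer of the vessel.

Support for that pattern is thin, and other labs' experience is mixed. I'll hold the order and test it with our own reagents.

1. I'll remove meninges and myelin, digest the cortex gently and pass it through a 10 µm mesh. I'll dissociate the retained arterioles apart from the filtrate, which carries capillary pericytes and parenchymal cells.
2. The decisive step is staining one aliquot with both lectin-FITC and anti-CD31-PE. Two separate populations would undercut the proposal. Extensive double staining would mean I can't assign identity from the lectin alone.
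3. I'll add anti-CD11b in its own color to exclude myeloid cells, then see whether the receptor follows CD31 or the lectin.
4. I'll calculate presumptive smooth muscle as 100 times the lectin-positive, CD31-negative, CD11b-negative count divided by all live singlets. The endothelial count will come from CD31.
5. For RNA, I'll label another portion with PE antibodies to both CD31 and CD11b, deplete with anti-PE beads, and capture the remaining lectin-positive cells with anti-FITC beads.
6. I'll compare those cells with whole cortex and the PE-positive fraction by quantitative RT-PCR. Smooth muscle should show enriched Acta2 and Myh11, with depleted endothelial, myeloid, glial and neuronal transcripts.

For now, I'm changing the draft to say "lectin-positive cells, presumptive vascular smooth muscle." If the checks agree and the receptor stays with that population, I'll recommend targeting smooth muscle.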